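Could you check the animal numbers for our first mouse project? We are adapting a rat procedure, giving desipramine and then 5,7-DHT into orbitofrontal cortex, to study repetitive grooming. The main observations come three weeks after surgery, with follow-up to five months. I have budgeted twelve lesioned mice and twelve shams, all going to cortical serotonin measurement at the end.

Budget a separate lesion and sham cohort for collection at week three, alongside your main observations. In rats, an orbitofrontal loss of roughly 80% at that stage can vanish by about three months, although medial prefrontal loss partly persists. Your five-month samples could therefore match shams after perfectly good surgery.

Pilot the depth and timing in mice, since rat figures may not transfer. Then size each verification group as 16 × (SD/early deficit)² + 1, giving 80% power at two-sided alpha 0.05. Keep mice with normal final serotonin in your analysis.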